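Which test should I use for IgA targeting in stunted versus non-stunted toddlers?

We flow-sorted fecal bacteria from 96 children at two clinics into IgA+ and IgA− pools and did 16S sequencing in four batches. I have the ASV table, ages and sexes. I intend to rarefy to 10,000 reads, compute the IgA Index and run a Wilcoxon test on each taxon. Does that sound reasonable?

Use regression, because you need a covariate that Wilcoxon cannot accommodate: the raw depth mismatch within each child's pair of libraries. It can shift the index even after rarefaction, creating or hiding an association with stunting.

1. From the original totals, store rel_depth = log2(IgA+ reads / IgA− reads). Inspect it by growth status and batch. With little overlap between growth groups, you must resequence or describe the result as confounded.
2. Rarefy, compute your index, and discard taxa missing from 75% or more of any batch.
3. Run PERMANOVA on Euclidean distances for rel_depth and batch, then for stunting after both, shuffling within batches. The direction and size of the depth effect are poorly characterized, so measure them locally.
4. Model each taxon as index ~ stunting + rel_depth + batch + clinic + age + sex. Apply FDR correction and bootstrap the hits.
5. Present results with and without rel_depth, and doubt any hit that disappears among children with similar ratios.

Look at your sorter's cell counts too, since real coating differences could contribute to the mismatch.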